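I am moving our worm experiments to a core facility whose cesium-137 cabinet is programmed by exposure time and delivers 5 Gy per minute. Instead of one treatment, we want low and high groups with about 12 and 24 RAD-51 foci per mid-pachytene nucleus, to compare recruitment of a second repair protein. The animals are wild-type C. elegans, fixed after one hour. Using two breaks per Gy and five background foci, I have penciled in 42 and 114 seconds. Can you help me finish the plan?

Lengthen both exposures about threefold. Your settings deliver 3.5 and 9.5 Gy, which would probably give about 7 and 12 foci, leaving your high group where you wanted the low one. These nuclei add only around 0.7 foci per Gy at one hour. Break yields predict many more, either because they overestimate breakage or because some breaks are repaired quickly or without RAD-51.

First, estimate each dose as (target foci − 5) / 0.7. You get 10 and about 27 Gy, or roughly 120 and 325 seconds. Do not stretch this formula far beyond 10 to 30 Gy.

Next, test it in that cabinet, since the numbers come from a single laboratory and others have had mixed results. Expose worms 22 to 24 hours after L4 for 0, 2, 4, 6 and 9 minutes, giving 0, 10, 20, 30 and 45 Gy. Fix each group one hour after its exposure, and collect at least six gonads per dose across two biological replicates.

Then acquire three-dimensional stacks at 0.2 micrometer intervals and deconvolve them. Score mid-pachytene only, as premeiotic and late pachytene nuclei would pull the average down, and skip intensely stained apoptotic nuclei. Convert any track to a count by dividing its length by the mean single-focus diameter.

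Interpolate both timer settings from those counts and confirm them with an independent batch. Describe the groups by dose and focus number, since you will not have measured breaks.

Finally, check that the groups have similar focus positions, which could matter for your second protein. Divide traced axes into thirds and look for about 80% of foci in the outer two, where a uniform spread would give 67%. Keep the high group at 30 Gy or less if you can. At 60 Gy or more, you would be changing location along with number.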